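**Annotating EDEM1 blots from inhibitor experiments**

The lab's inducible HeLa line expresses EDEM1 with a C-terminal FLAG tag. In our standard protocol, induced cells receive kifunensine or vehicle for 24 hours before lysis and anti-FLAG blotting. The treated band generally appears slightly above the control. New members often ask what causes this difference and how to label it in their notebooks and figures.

Compare control and treated samples after PNGase F digestion before labeling the upper band as mannose-retaining EDEM1. Extended treatment can produce a shift that outlasts glycan removal.

1. **Consider both forms of the polypeptide.** Slow signal cleavage gives EDEM1 a soluble form and a slower, membrane-anchored form, and our tag detects both. A signal sequence contributes approximately 2–4 kDa. One to four extra mannoses on each of five glycans contribute 0.8–3.2 kDa. Because these ranges overlap, even a carefully measured shift cannot identify the cause.

2. **Run the four essential lanes.** Using denatured lysates, load undigested control, digested control, digested treated, and undigested treated samples in that order. Neighboring digests make small offsets visible. Make sure digestion is complete, as residual sugar can mimic a polypeptide difference.

3. **Measure both separations.** The mass difference between the outer lanes minus that between the inner lanes roughly equals the glycan contribution. Level inner bands assign the shift to N-glycans. Offset inner bands show that something else contributes, possibly alongside mannose.

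4. **Follow an offset with carbonate extraction.** Incubate microsomes for 30 minutes on ice in 0.1 M sodium carbonate at pH 11.5, and ultracentrifuge through a sucrose cushion. This should free calreticulin while leaving calnexin in the pellet. A retained anchor should raise the proportion of EDEM1 that pellets after treatment.

5. **Check the alternatives.** Assess solubility in 1% Triton X-100 separately, since aggregated protein pellets without being anchored. Examine the N-terminus by mass spectrometry, since a different modification could also slow migration.

6. **Match the label to the evidence.** With no digest, write "Migration is slower, possibly through glycan or polypeptide processing." With a persistent offset, write "Mannose retention is insufficient, and delayed signal cleavage is one hypothesis."

Support for the persistent shift is qualitative and limited to overexpressed protein under long, high-dose treatment. Repeat the four lanes whenever you shorten the exposure or study endogenous EDEM1.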